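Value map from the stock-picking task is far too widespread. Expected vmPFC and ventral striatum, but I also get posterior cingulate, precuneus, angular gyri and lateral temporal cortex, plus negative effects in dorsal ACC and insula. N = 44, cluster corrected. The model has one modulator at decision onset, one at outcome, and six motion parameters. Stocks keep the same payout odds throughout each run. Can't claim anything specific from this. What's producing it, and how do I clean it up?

Your value regressor is most likely also carrying decision ease. Default mode regions going up while dorsal ACC and insula go down is the classic pattern for easy versus hard choices. With fixed odds, chosen value rises as people learn, while choices get faster and more confident, and your single modulator takes credit for all of it. The next suspect is time within the run, which value also tracks.

To tell them apart, correlate value with reaction time, absolute value difference and trial number within each run. Then add these as decision modulators, one at a time and finally together, with serial orthogonalisation off. If reaction time or value difference absorbs the extra regions, it is ease, and if trial number does, it is time. Make sure outcome magnitude or prediction error is modelled at feedback, since it can leak into the decision estimate when the gap is short.

Test what remains in independent vmPFC and striatal ROIs, and use a cluster-forming threshold of p < 0.001. Expect some posterior cingulate to survive, as it reliably tracks value. Raising the threshold further would only hide the confound.

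Even a surviving vmPFC effect may partly reflect confidence, which those covariates only approximate. If you have trial-by-trial ratings, enter them alongside value, both z-scored, and see whether value holds. Otherwise, state that limit and collect them next time, after every choice and before feedback.

If variance inflation factors exceed about 5, these data may not separate the signals well. Try the summed value of the options, which is usually less tied to difficulty, and use drifting odds next time.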